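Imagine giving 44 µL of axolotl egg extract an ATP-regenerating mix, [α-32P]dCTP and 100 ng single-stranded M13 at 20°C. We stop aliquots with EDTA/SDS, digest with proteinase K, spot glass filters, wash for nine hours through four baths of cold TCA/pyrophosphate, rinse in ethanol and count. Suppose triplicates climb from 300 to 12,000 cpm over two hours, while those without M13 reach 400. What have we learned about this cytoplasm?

We supplied a single-stranded circle without a primer, so the extract must provide a start as well as a polymerase. Could the counts instead reflect trapped dCTP or synthesis on the egg's own DNA? Both would appear without M13, yet those reactions finish only about 100 cpm above the starting value, against 11,700 with it. The long, cold acid washes remove free nucleotide while leaving DNA precipitated, and all filters share that treatment. We can conclude that this cytoplasm supports strong M13-dependent DNA synthesis, as expected if the egg stores the enzymes needed to prime a single strand and build its complement.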